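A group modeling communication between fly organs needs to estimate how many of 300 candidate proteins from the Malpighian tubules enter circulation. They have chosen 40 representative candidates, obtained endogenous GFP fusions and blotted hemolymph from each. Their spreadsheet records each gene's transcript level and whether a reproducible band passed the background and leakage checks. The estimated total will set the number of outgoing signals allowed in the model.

Multiplying 300 by the detected fraction f could undercount twofold or more. If T candidates circulate and each is detected with probability s, then f ≈ (T/300) × s, giving T ≈ 300f/s.

To obtain s, identically blot at least five known circulating proteins, comparably tagged and spanning the candidates' abundance, size and processing. Every blank among them is a miss, so k detections among n give s ≈ k/n. Hence T ≈ 300fn/k, capped at 300 and rough for small panels. Troubleshoot if k is zero. Keeping only highly transcribed genes is no substitute, since their fusions can fail too.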